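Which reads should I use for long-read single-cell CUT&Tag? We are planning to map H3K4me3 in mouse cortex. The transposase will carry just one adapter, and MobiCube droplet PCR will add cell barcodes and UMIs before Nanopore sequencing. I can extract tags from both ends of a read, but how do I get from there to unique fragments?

Your single adapter with MobiCube PCR stands out. In GM12878 ATAC, that setup shows matching end UMIs in about four out of five dual-barcode reads, so deleting them as suspicious costs around half the usable data. Similar matching is plausible in cortex CUT&Tag, though its frequency is unsettled.

Before any clipping cutoff, test roughly 100,000 reads for diverse UMIs and matching well above a within-cell shuffle. If they pass, keep the matches whose inserts align once, along with your other valid reads, and define duplicates using only cell barcode and mapping coordinates.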